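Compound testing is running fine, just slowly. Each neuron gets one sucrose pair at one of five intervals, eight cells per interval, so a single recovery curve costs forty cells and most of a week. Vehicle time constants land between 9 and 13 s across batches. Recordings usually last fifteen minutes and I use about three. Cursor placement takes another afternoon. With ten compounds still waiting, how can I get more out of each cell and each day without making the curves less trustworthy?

I'd measure all five intervals in each neuron. Five sucrose pairs, with 60 to 70 s of rest between pairs (at least five time constants), should fit into about ten minutes. Try intervals of 2, 5, 12, 30 and 60 s, or keep your existing set, and balance their order across cells. Divide each second response by its own first response, so that slow rundown largely cancels. Ten to twelve cells per condition is a reasonable starting point.

Validate this with vehicle first. The time constant should remain around 9 to 13 s, and recovery should not depend on position in the run. Check series resistance with a 5 mV step just before both pulses of every pair, since sucrose itself can raise it, shrinking the second response and understating recovery. If it rises within pairs, compensate, confirm that the rise and response sizes are similar for compound and vehicle, and report recovery relative to vehicle rather than as the fraction refilled. Decide beforehand to stop when the resistance at the start of a pair or the first response changes by more than about 20%. A compound that slows recovery will need longer rests. If cells won't tolerate ten applications, three pairs each still cuts the requirement to about fourteen cells.

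Replace cursor placement with a script that aligns to the valve trigger, subtracts the baseline and steady plateau, and integrates over a fixed window. Check it against a few datasets you've already scored, then just review the overlaid traces blind to treatment. Fit the curves together with cell and culture as grouping factors, since five points from one neuron aren't independent.

If you expect most compounds to be inactive, screen with two or three pairs at about 10 s and one at 60 s, which distinguishes slower from incomplete recovery, and save full curves for hits. Either way, run several compounds against shared, interleaved vehicle controls each day, and spread each compound across at least three cultures.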